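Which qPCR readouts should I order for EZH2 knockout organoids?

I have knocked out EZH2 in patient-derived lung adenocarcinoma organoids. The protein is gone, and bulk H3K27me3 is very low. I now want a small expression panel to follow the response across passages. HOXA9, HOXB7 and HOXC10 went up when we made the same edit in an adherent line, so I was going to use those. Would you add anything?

Borrowing Hox readouts from adherent cells is common, but it could leave you with a blank panel, because the responding genes depend on the culture system. In mouse lung adenocarcinoma, Ezh2 loss raises Hox expression in monolayers, while tumoroids keep H3K27me3 at those promoters and leave them silent. Lineage genes that lose the mark, such as Foxp2, rise instead.

That evidence comes from one mouse model, so check your human organoids first. Run RNA-seq and H3K27me3 mapping on both genotypes, inspect absolute Hox counts, and order primers for genes that both rise and lose the mark.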